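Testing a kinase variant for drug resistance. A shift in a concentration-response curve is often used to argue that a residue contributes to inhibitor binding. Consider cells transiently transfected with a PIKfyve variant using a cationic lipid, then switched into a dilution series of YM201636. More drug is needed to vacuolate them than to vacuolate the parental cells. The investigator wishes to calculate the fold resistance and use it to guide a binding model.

Fold resistance, the variant EC50 divided by the reference EC50, is meaningful only if both cultures receive the stated concentrations. YM201636 can precipitate with transfection reagent that survives a medium change. The resulting loss can mimic resistance while leaving enough drug to produce vacuoles.

The curves should therefore be repeated after **at least three washes with warm complete medium**, even a day or more after transfection. Each wash consists of adding about 2 mL of drug-free medium per 35 mm dish, rocking, and aspirating without allowing drying. All cultures are washed alike, then treated for equal times with dilutions prepared in reagent-free medium. Cells transfected with wild-type PIKfyve provide the proper reference.

Because this precaution rests on bench observation and the loss has not been quantified, no correction factor can rescue the original curves. Delivery is checked by examining dishes for crystals after dosing and before imaging, alongside transfected vehicle controls, and by comparing mock-transfected with untransfected responses. Precipitate or reduced mock sensitivity warrants additional washing. Only a shift that survives these checks should inform the binding model.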